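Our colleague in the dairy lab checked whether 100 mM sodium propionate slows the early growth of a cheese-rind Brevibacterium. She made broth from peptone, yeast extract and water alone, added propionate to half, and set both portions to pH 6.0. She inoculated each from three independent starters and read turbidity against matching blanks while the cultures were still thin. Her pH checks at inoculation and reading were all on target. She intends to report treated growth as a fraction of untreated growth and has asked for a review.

The proposed analysis is appropriate. Comparisons like this become doubtful when a concentrated buffer is used to hold pH, because a buffer that permits normal growth can still intensify or reverse an organic acid's apparent effect. In that case, the acid has to be tested at several buffer concentrations, including zero.

Her recipe contains only peptone, yeast extract and water, so she has already measured propionate's effect with no buffer added. The pH also stayed on target, which removes the usual worry about working that way. Adding a phosphate series would answer a question she has not asked.

She should subtract each medium's blank, then divide the propionate reading by the untreated reading from the same starter. She can present all three ratios with their geometric mean and use a paired t test on the logarithms of the corrected readings. A ratio convincingly below one means that sodium propionate reduced early growth in this broth. The report should state the concentration, pH and reading time, and it can go ahead.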